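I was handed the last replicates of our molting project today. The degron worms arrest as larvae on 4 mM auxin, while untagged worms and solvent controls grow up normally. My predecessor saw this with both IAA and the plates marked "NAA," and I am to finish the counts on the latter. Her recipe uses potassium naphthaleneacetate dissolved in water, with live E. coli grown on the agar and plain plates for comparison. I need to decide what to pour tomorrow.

Writing these plates off as short of food would be my mistake if I read only the label. Poor lawns are a concern at around 4 mM when IAA or free-acid NAA comes from an ethanol stock. Her recipe already uses the potassium salt in water, which is what I would switch to, and it leaves no ethanol to match. Auxins can also disagree on phenotype, but she has checked both with the right controls. I will pour her recipe, keep the plain control plates and count arrested larvae as usual.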